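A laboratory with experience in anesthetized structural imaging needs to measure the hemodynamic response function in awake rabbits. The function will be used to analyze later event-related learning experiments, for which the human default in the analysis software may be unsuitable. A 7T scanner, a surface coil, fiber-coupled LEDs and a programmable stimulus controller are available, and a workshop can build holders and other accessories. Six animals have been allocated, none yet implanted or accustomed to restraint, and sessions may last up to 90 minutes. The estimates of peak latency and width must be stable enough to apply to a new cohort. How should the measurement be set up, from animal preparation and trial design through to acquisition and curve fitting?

I would measure responses to brief, widely spaced flashes in head-fixed rabbits, estimate the curve without assuming its shape, and then fit a double gamma.

Implant nonmetallic headposts under anesthesia and analgesia, leaving room for the coil. Allow two weeks for recovery, then habituate for about two weeks to a cloth wrap, cradle, head fixation and recorded noise. Support the hindquarters, since kicking can injure the spine, and provide ear protection. Mount the fibers reproducibly beside the eyes, and monitor eyelids and respiration.

Use a 1 second train of flashes at about 8 Hz, dim enough to avoid startle, with onsets 30 to 40 seconds apart. Trigger the controller from the scanner and jitter onsets relative to acquisition. Four 12 minute runs give about 80 trials and fit within 90 minutes alongside setup, anatomy and a separate block localizer. Scan each rabbit on three days, replacing some final runs with your planned learning trial timing to test whether responses add linearly.

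Acquire gradient-echo EPI through visual cortex and thalamus with TR 500 ms, TE about 18 ms, a 40 degree flip angle, 0.75 mm in-plane resolution and roughly eight 1.5 mm slices.

Select voxels from the localizer, excluding large veins, which respond later. Fit a finite impulse response model over 25 seconds, with drift and motion regressors and censoring. Then fit the double gamma convolved with the stimulus duration, constraining the undershoot if it is noisy. Expect an earlier, narrower peak than the human default.

Report time to peak and full width at half maximum with confidence intervals across animals, since your sample size is six. Derive the curve from five rabbits and test it against the human default in the sixth, rotating through all. Peak agreement within about half a second is a sensible target. If it is poorer, or you are analyzing hippocampus or cerebellum, where visual timing may not transfer, add temporal and dispersion derivatives.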